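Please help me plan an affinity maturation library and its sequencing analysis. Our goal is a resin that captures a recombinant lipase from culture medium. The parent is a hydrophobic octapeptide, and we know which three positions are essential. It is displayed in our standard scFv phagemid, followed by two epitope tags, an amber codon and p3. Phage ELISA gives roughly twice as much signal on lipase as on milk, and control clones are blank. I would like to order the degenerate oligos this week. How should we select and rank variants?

Settle the display construct before ordering those oligos. Your milk signal may arise from the hydrophobic peptide in combination with the long tagged linker, which blank control clones cannot exclude. A library built there could rank variants partly on stickiness that has no bearing on your resin, and deeper sequencing would not correct that.

1. Use inverse PCR to make a fusion consisting of signal peptide, parent peptide, three alanines and p3. Both tags and the amber codon should go. Detect with anti-phage antibody, and do not substitute a flexible linker out of habit.
2. Run dilution series of this construct and the current one at equal virion concentrations on lipase and milk-only wells. Add peptide-free phage for both backbones. Changing the linker is what makes this informative, whereas changing blocker would only retest the existing fusion.
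3. Build in the short backbone if background declines and lipase binding remains. If background persists, examine plastic and blocker binding before investing in this parent. Add spacer length only if lipase binding is lost. Do not skip this check, because the supporting evidence is narrow and three alanines is not a proven optimum.
4. Hold your three essential residues constant and diversify the positions that tolerate change. Give every variant the same first residue, such as glycine if binding allows, to reduce differences in signal cleavage.
5. Perform two separate single-round selections, since repeated amplification favors fast growers. Deep-sequence the starting library and each eluate.
6. Rank complete sequences using enrichment = frequency in eluate / frequency in input. Take those that score well in both selections into individual ELISAs, as some strongly enriched clones bind poorly.
7. Synthesize the confirmed variants along with the parent and any earlier leads. Couple them to your intended resin and test lipase capture against the other proteins in the medium. Choose on that result, because the order on phage can reverse on resin.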